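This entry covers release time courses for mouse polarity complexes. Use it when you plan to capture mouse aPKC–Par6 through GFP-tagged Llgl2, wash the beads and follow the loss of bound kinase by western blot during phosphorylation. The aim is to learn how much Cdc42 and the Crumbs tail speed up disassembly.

1. Preincubate half the beads with 10 µM ADP in 10 mM MgCl2, and mock-treat the rest. Without ADP, ATP alone strips most human aPKCι–Par6α within minutes, hiding regulation. Mouse complex may behave differently.
2. Add 100 µM ATP at 16 °C, with and without regulators, to see whether release needs both.
3. Blot at 2.5 and 15 minutes to catch fast and regulated dissociation.
4. Skip ADP if mock beads already need regulators. Titrate it if release stays fast. If it suppresses release and regulators restore it, preload routinely.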